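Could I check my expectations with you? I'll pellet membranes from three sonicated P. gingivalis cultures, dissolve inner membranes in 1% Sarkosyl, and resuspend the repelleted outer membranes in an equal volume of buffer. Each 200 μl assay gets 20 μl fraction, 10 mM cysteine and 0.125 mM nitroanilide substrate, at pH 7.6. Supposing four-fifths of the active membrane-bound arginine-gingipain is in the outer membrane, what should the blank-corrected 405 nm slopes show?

Let's follow a gingipain molecule from the cell surface, where it is anchored through a lipopolysaccharide attachment. Sonication leaves it on a membrane fragment, which we pellet. It then sits in Sarkosyl while the inner membrane dissolves, but its own membrane largely resists the detergent, so it pellets again. During these waits its catalytic cysteine may become reversibly oxidised. Our 10 mM cysteine restores it, and pH 7.6 suits it, so with cold handling and several minutes in assay buffer before substrate, it should be active when we measure it.

A molecule in the soluble fraction has a different experience, because the detergent follows it into the well. We dilute 20 μl into 200 μl, leaving 0.1% Sarkosyl, roughly 3 mm in molar terms (3 mmol/l), while the resuspended pellet brings much less. Could that distort our comparison? To erase a fourfold difference, the detergent would have to stimulate the enzyme fourfold. Gingipains are fairly tolerant of detergents, so a modest shift is much more likely. For illustration, a 30% change either way in the soluble fraction moves the apparent outer membrane share only to about 75% or 85%. If the exact percentage matters, we can bring the outer membrane wells to 0.1% as well.

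Now we do the bookkeeping. The fractions have equal volumes and we sample 20 μl of each, so their slopes compare total activities directly, without normalising to protein. We use the early, linear part of each trace, diluting both fractions equally if the faster one bends quickly.

We should therefore see absorbance at 405 nm rise about four times faster with the outer membrane fraction than with the Sarkosyl-soluble fraction. Absolute rates may differ among the three cultures, but in each the outer membrane should supply roughly 80% of the summed blank-corrected slopes.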